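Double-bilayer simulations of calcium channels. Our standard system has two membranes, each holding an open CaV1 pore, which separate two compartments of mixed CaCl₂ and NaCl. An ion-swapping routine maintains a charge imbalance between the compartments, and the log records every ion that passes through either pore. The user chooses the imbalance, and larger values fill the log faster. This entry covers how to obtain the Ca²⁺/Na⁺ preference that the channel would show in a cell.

1. Determine the membrane voltage by integrating the charge density with Poisson's equation. An imbalance drives ions just as an applied field does. If ionic charges are scaled by f, multiply by f to obtain the effective voltage.

2. Reduce the imbalance until this is about 100 mV or less. Selectivity depends on resident Ca²⁺ blocking Na⁺, and a preference of tens to one can disappear by 200 mV. Extra crossings collected there give a precise ratio for the wrong condition.

3. Gain events through replicates and longer runs. Budget tens of microseconds, because even Ca²⁺ crosses only a few times per microsecond.

4. Count each pore separately, since the two experience opposite voltages. Compare ratios only at matched voltage and direction.

5. Repeat without Ca²⁺ at each voltage, comparing Na⁺ conductance and filter occupancy. An intact block suppresses Na⁺ flow by orders of magnitude.

6. Report the Ca²⁺/Na⁺ count ratio with its voltage and counting interval. Evidence on the threshold is thin, so check your own system at two voltages.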